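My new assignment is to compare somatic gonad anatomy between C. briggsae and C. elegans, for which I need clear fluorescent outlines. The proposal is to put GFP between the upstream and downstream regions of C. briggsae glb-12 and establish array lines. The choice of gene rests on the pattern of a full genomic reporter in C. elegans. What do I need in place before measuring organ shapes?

The reference reporter includes native introns, and mine would drop them. In C. elegans, glb-12 flanks need those introns for somatic gonad expression, and C. briggsae may behave likewise. Whether they contribute enhancers or merely change the array, my next move is the same.

I'll amplify every C. briggsae glb-12 intron in short pieces and inject GFP mixes with and without them (2–6 ng/µL), holding total DNA constant. After inspecting roughly ten gonads per line in three lines per mix, I'll take measurements only from lines that outline the tissue clearly.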